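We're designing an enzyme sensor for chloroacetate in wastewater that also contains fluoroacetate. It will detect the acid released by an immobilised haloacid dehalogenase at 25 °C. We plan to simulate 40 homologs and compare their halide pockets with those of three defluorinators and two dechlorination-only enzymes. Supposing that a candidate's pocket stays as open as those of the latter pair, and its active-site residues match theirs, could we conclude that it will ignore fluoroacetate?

Both of your criteria describe the place where the chemistry happens, and both draw their authority from five proteins. When selectivity is shaped partly by distant regions, two proteins can look alike at that place and still accept different substrates. A tiny reference set easily hides this, and a second criterion from the same site shares the blind spot of the first.

For you, the costly mistake is a false negative. An open-pocketed candidate may still hydrolyse fluoroacetate, releasing acid that your sensor would report as extra chloroacetate. You would have called it specific and built in an upward bias.

Among haloacid dehalogenases, an open simulated pocket is no dependable sign that defluorination is absent. Nor is membership of a particular clade. Residues outside the active site matter, and changing the last 41 can make the difference between dechlorination alone and weak defluorination, although the evidence for that tail effect is narrow.

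Shortlist instead with a classifier trained on the entire sequences of assayed enzymes, checking it on sequence clusters excluded from training. You want the low end, provisionally probabilities of 0.5 or less. Because validation is still slight, test each finalist separately on chloroacetate and on 1 mM fluoroacetate for 24 hours at 37 °C. Accept one only when purified protein dechlorinates well and ion chromatography shows no fluoride above the blank.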